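Setting a real contribution to zero transfers it to the terms being estimated. In feeding research, dividing the pause after a meal by the amount eaten assumes an initially empty gut and no baseline pause. Both omissions are attributed to the meal, making snacks seem unusually satisfying.

In magnetic resonance maps of brain blood flow, the fluid around the brain is commonly treated as silent. Its signal is then attributed to adjacent cortex, whose flow is exaggerated. Each estimate contains something that belongs elsewhere.

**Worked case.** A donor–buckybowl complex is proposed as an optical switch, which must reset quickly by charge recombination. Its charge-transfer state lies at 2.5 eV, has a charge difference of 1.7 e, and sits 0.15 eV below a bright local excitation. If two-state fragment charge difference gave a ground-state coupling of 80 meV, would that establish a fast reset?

The calculation sets all other states' contributions to zero, leaving the coupling to carry them. Like the earlier meal or the fluid, the bright excitation goes uncounted. Its admixture probably adds transition charge that the gap then amplifies, so a sluggish switch could look fast.

Wide gaps and fairly pure states are compatible with 30- to 100-fold overestimates of recombination couplings, even when separation couplings change only about threefold. Because the effect is not found consistently, recompute before concluding. Diagonalize the charge-difference matrix across the ground and all low-lying states, including the bright one. Rediagonalize the Hamiltonian within neutral and charge-transfer blocks, enlarge the set to convergence, and estimate the reset rate from the interblock couplings.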